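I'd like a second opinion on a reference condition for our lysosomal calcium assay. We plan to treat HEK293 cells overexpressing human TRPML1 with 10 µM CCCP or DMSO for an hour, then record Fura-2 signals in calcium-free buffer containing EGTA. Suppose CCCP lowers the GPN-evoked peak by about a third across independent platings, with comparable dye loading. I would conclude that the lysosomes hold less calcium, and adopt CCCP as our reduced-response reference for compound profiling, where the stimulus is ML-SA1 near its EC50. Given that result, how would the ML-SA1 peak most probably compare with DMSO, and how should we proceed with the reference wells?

I first need to know where the calcium behind the GPN peak comes from. EGTA largely removes influx, and comparable loading makes a dye artefact unlikely. But GPN also shifts cytosolic pH and can release ER calcium, while an hour of CCCP can disturb both pH and ATP-dependent store filling. A smaller peak is therefore compatible with depleted lysosomes without proving it.

Suppose they really are depleted. How did the calcium leave? CCCP can raise mitochondrial reactive oxygen species, and oxidants activate TRPML1, which these cells have in abundance. The store could be lower precisely because the channel has become more active. That matters because ML-SA1 near its EC50 recruits only part of the available channel activity, leaving plenty of room for sensitization. With two thirds of the store remaining, roughly a one and a half fold rise in fractional release would cancel the deficit.

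Once released, the calcium can bind Fura-2, enter mitochondria or be pumped away. Depolarized mitochondria take up little, and any ATP shortage slows the pumps, so more should stay in the cytosol. That would help the GPN signal too, which makes sensitization the stronger reason for the two stimuli to diverge. Against this, CCCP can raise lysosomal pH, which may dampen TRPML1, and sustained leakage could eventually empty the store. The substantial remaining GPN response makes exhaustion less likely, although it cannot exclude it.

On balance, I expect the ML-SA1 peak to match or exceed DMSO, with an increase my best guess. I am only moderately sure of that direction, but confident that the GPN result does not qualify CCCP as a reduced-response reference. I would use a TRPML1 antagonist such as ML-SI3 in the reference wells, and confirm on one plate that it gives a reproducible window against DMSO at your actual ML-SA1 concentration before profiling begins.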